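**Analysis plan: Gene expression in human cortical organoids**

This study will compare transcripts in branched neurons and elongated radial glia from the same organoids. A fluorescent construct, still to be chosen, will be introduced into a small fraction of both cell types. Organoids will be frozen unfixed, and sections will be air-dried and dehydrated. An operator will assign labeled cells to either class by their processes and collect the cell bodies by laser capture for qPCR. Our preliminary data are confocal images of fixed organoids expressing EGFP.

The customary label, soluble EGFP, disappears when unfixed cryosections air-dry, apparently leaking from damaged cells. Fresh embedding and keeping sections frozen until rapid dehydration can preserve somata and would be our first pilot if those sufficed, but our classification requires processes. We will therefore express eNpHR3.0-YFP, a direct multipass membrane fusion that stays visible through drying, ethanol and xylene, in about 10% of cells. Because this is untested in organoids, collection will begin only after both shapes prove recognizable in fully processed, unfixed sections.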